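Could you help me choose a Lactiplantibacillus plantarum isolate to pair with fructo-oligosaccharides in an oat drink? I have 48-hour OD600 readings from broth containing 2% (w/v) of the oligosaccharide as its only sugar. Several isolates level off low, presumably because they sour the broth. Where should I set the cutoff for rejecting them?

Test lower sugar levels before setting a cutoff. More oligosaccharide can mean less biomass, and 2% can hide nearly half the attainable yield. That rests on limited bifidobacterial evidence, so check it in your isolates.

Grow each in triplicate at 0.2, 0.4, 0.6, 0.8, 1, 1.5 and 2% for about 72 hours, changing nothing else. Plot blank-corrected final OD against concentration, confirm any peak independently, and judge isolates there. Souring remains a guess, because a simple acid ceiling would make yield flatten as sugar rises and would not explain a fall.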